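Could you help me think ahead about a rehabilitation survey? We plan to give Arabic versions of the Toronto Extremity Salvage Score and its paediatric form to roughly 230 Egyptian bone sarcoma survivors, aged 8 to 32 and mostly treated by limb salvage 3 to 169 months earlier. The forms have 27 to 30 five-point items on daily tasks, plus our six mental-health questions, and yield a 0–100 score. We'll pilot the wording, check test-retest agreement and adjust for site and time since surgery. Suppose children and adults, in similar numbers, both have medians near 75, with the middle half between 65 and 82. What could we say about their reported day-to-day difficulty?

Your score responds to how hard people say their daily tasks are. If these survivors had essentially no difficulty, they would choose the top response almost throughout and cluster near 100. With the usual scoring, 75 corresponds to an average response one step below that, or "a little bit difficult".

Could the tasks be so easy or hard that the scale hides differences? That would need a pile-up at 100 or zero, yet your middle half spans 17 points and sits well clear of both. Some long-term survivors may reach 100, so report that percentage, but even a cluster there would not alter the median or quartiles.

Could something else produce the same score? Mood could if your six mental-health questions entered the total, so keep them separate from the standard task score. Marking abandoned activities as not applicable could hide difficulty, but a few omissions among 27 to 30 items would usually move a score only a few points, and your pilot can catch that misunderstanding.

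You could reasonably say that both children and adults typically report mild day-to-day difficulty, with real variation between patients. About a quarter score 65 or below, averaging towards moderate difficulty or worse, and about a quarter score 82 or above. The two groups report broadly similar levels on their respective forms, though the differing items mean this does not establish identical physical ability. The item responses will show which tasks most need rehabilitation.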